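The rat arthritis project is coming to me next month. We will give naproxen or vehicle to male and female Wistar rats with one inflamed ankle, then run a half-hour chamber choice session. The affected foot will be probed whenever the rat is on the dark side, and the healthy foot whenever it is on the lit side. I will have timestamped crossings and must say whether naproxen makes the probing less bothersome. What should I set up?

First I need to see whether vehicle rats of each sex actually move toward the light over the session. In C57BL/6J mice 11 days after nerve injury, on one protocol, males do and females can show no detectable rise. That does not tell me what arthritic rats will do, but it gives me something to check. If one sex stays level, including it could weaken the apparent naproxen effect, and whole-session totals might never alert me.

I'll turn the crossings into percent time in light for six five-minute blocks, draw every rat's line on a panel for its sex, and look at the opening values. Block six minus block one gives each rat's change. I'll accept a sex for treatment comparison only if the lower confidence limit of its mean vehicle change exceeds zero.

Within an accepted sex, I'll estimate the naproxen-versus-vehicle difference in change, with an interval. That is a practical analysis, though I can't claim it captures aversion better than other summaries. Male mice rise around 15 percentage points, but I need a rat pilot for both size and variability, because small groups could overlook a halving. For the sex comparison, I'll use the sex-by-block interaction in a repeated-measures mixed model, which may catch what two endpoints miss.

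The curves alone won't separate avoidance from exploration or settling in, so I'll request unprobed arthritic rats of both sexes. If probed rats move clearly further, that supports avoidance, and those controls become my reference. If they don't, I'll pilot stronger, more frequent probing with prior training. The version that works in female mice with inflammatory pain uses 4 g every 10 seconds and two five-minute confinements per chamber. Rats would need their own force, and I must watch for pain in the healthy foot.

I'll merge the sexes only if both show avoidance against controls and resemble each other in starting preference, change and drug response. Short of that, I'll keep them apart, display everything, and write "inconclusive" for naproxen in any sex that fails.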